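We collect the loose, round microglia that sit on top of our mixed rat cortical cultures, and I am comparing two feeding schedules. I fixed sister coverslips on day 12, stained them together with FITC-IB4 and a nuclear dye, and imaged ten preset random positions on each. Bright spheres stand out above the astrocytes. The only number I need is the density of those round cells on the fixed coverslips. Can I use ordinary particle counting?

Yes, particle counting suits this job. IB4 becomes misleading in mixed rat cultures when it is used to estimate all microglia, because ramified cells can be hard to distinguish from the astrocyte background. That question calls for Iba1 or CD11b. Your endpoint includes only the round cells, which the lectin shows well, so faint ramified cells take nothing away from it.

Code a few images from each schedule and mark the round, bright cells by hand. Adjust the intensity threshold and particle size limits until the software agrees with your marks and rejects the neighboring astrocytes. Use the nuclear channel to check that touching spheres are split correctly.

Next, freeze those settings and process every image. For each coverslip, divide the summed particle count by the total area photographed. Compare the feeding schedules between sisters, and repeat with independent preparations before changing your routine.

Label the result as round, IB4-bright cells per square millimeter. Your present staining provides that measurement, and you do not need an additional antibody.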